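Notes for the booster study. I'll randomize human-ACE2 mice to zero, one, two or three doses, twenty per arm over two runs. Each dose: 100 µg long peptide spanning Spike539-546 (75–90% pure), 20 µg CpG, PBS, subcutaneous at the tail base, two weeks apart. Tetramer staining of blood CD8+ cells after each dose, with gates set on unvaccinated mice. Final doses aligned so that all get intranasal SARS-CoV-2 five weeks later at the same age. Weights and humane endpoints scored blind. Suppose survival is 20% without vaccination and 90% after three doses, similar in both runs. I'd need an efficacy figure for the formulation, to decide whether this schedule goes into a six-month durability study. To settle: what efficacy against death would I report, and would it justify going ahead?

I'd report 87.5% efficacy against death for the three-dose formulation, and yes, that justifies the durability study.

Mortality is 16/20 without vaccination and 2/20 after three doses. The relative risk is 0.10/0.80, or 0.125, and efficacy is one minus that. The absolute reduction is 70 percentage points. With only two deaths among vaccinated mice, the estimate is imprecise, with a rough 95% interval of 53–97%, but even the low end would be worth following up. Randomization, matched age at challenge, blind scoring and agreement between runs all support attributing the difference to treatment.

Does the lack of a CpG-only arm matter? CpG can give nonspecific antiviral protection, but that generally fades over days to a couple of weeks. To explain this result, 20 µg at the tail base would have to protect most mice from a lethal airway challenge five weeks later, which is unlikely. Besides, my figure is for peptide plus CpG as given, so any adjuvant contribution belongs in it. That arm would help with a claim about mechanism, but it wouldn't change this number or this decision.

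I'll state the result as protection against death or humane endpoint in human-ACE2 mice challenged five weeks after the final dose, with the counts for each run alongside the pooled estimate. The one- and two-dose arms will show how much each boost adds, while the weights will show whether survivors were also spared illness. Tetramer frequencies give me a baseline for tracking the decline of the CD8+ response.

Next step is to take the same three doses, two weeks apart, into the six-month study with age-matched unvaccinated controls.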